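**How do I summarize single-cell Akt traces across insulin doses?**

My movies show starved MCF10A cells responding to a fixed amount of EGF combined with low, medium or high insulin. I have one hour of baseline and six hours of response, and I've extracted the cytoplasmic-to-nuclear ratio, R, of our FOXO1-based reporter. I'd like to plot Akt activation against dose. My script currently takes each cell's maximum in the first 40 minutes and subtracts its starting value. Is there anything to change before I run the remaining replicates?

**Best answer:** The most useful change is to move your scoring window. Although Akt switches on quickly, this reporter takes about an hour to become specific for it in your conditions. Other kinases probably add to the early export, though their identities are unconfirmed. Your maximum credits all of that to Akt, and the starting value cannot correct for export that begins with stimulation.

1. Add controls to the next run. You need unstimulated cells and stimulated cells pretreated with vehicle or with each of two different Akt inhibitors, such as MK2206 and ipatasertib. Titrate each to the lowest concentration giving its full effect.
2. Plot population medians. With either drug, expect a hump lasting around an hour, followed by a low trace. The hump alone doesn't indicate failed inhibition.
3. Calculate f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t), where ΔR is the population median change from baseline. Open your window when f stays close to zero for both drugs. The one-hour figure has a narrow basis, so check it at your doses. For the existing movies, start provisionally at 90 minutes.
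4. For cells that divide, discard everything from about 75 minutes before the abrupt mitotic fall in R, which comes from changing cell shape.
5. Use the same window at every dose. For example, calculate each cell's score as its median R over 90-360 minutes minus its median R during the baseline hour.
6. Confirm that inhibited cells score around or below unstimulated ones. Also add inhibitor to a spare well during the plateau, which should bring R down.
7. Look for saturation. Strong stimulation can squeeze differences together for the first 4-8 hours, so use lower doses or longer movies if traces pile up at the top.

If you specifically care about those first 40 minutes, measure Akt or PRAS40 phosphorylation in parallel wells.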